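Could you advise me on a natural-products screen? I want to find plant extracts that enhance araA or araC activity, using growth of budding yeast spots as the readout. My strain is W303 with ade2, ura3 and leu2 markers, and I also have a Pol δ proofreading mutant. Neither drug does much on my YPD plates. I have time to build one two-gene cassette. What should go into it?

The tempting choice is hENT1 with deoxycytidine kinase (DCK). That gives half your cassette to transport you can do without and may leave the araA screen insensitive, since araA is a poor DCK substrate. What your cells chiefly lack is the initial phosphorylation.

Put human adenosine kinase (ADK) and human DCK together at LEU2 in both strains, driven by the TEF1 and ADH1 promoters respectively. Restore ADE2 and URA3, then move to defined medium with no thiamine, adenine, uracil or leucine. Yeast's own uptake is sufficient there, which you cannot assume for YPD.

Try each drug at roughly 10–20 μM, reading threefold spot dilutions over five days alongside kinase-free cells. Adjust until the engineered mutant is inhibited while the engineered parent remains healthy, then screen the parent at that dose. If the mutant hardly responds, blot for both kinases before adding hENT1.

Include extract-only plates to catch ordinary toxicity. Extracts may also supply thiamine or nucleosides, with uncertain effects, so check that your positive control still responds in their presence.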